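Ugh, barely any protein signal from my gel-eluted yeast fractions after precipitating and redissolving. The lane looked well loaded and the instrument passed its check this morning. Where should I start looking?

My first bet is that the protein was lost at the pellet, either because it never precipitated or because it didn't redissolve. Next come leftover SDS suppressing the signal and poor elution from the gel.

The quickest way to separate these is a small gel with equivalent portions of the eluate, the dried-down supernatant, the redissolved sample and a hot SDS sample buffer rinse of the emptied tube. Use silver if amounts are low, and stain the extracted gel pieces too. Meanwhile, spike a standard protein into one fraction and compare its signal with the same amount in clean solvent.

Protein in the supernatant, or vanishing after the eluate, points to precipitation. Acetone needs some salt, so add NaCl to 20 to 30 mM, then four volumes of acetone, leave 30 minutes at room temperature and spin at 16,000 g for 15 minutes. Mark the tube, since the pellet may be invisible. If the protein is in the tube rinse, air-dry for only a couple of minutes next time, dissolve in 10 to 20 µL of 80% formic acid chilled to −20 °C and promptly dilute tenfold. Keeping it cold limits formylation. This may also rescue your current tubes, so try it on some before rinsing them with SDS.

If the protein is in the final sample and the spike is suppressed, blame SDS, which can hurt even at 0.01%. Add two cold acetone washes, or switch to methanol/chloroform/water precipitation, taking care to keep the interface.

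If it's still in the gel, check whether you fixed or Coomassie-stained the lane before cutting, as that can sharply reduce recovery. Cut from an unstained lane using a stained guide, crush finely and shake in 100 mM ammonium bicarbonate with 0.1% SDS. Large proteins may need electroelution.

Should recovery stay poor and you only need identifications, in-gel trypsin digestion is the dependable fallback.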